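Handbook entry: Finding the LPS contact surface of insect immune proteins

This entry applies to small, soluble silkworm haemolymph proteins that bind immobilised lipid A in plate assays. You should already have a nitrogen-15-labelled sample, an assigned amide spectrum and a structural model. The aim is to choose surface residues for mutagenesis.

The usual first choice is rough LPS, but its poor solubility can conceal binding.

1. Use smooth LPS, because its O-antigen helps disperse the lipid A.
2. Begin at 0.1 mg/mL and compare intensities with the LPS-free spectrum after every addition. Entire domains may fade by 0.2–0.5 mg/mL, probably through micelle binding.
3. If signals persist, increase to roughly 0.8 mg/mL, since shifts are likely to be slight and unsaturated.
4. Confirm that shifted residues form a patch before mutating them, because these doses come from bacterial transport proteins and may not transfer.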